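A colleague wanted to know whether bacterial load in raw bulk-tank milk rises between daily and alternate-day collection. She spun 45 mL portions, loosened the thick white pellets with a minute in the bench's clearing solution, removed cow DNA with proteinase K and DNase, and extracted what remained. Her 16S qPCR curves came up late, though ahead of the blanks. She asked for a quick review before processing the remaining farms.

The change that matters is to move the clearing reagent, EDTA, ahead of the first spin. Mix 45 mL milk with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, then centrifuge at 13,000 × g for 20 minutes at 4 °C. Continue with host depletion as before.

Her thick pellets were casein packed around the cells. Briefly treating that clot does not match preventing it, even with enough chelator on paper. Leftover casein probably hampers proteinase K. Expect early addition to lower Ct by about 1.6–2 cycles, which means three- to fourfold more signal at near-perfect efficiency.

The evidence is limited and does not separate timing from dose or contact time. She can check by running both orders on replicate aliquots of one milk, including blanks and template dilutions to reveal inhibition.

She should then use one order for every farm, repeating the samples already extracted. Switching halfway could create a severalfold difference that she might blame on the collection schedule.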